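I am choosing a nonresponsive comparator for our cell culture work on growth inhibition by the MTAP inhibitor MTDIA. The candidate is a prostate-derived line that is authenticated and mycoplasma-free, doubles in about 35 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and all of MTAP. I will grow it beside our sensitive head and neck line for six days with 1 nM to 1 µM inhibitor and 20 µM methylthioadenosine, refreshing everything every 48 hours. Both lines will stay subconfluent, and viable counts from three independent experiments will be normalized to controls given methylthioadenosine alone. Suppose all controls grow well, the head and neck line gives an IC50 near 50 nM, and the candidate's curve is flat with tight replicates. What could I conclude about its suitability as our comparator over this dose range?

With both copies of MTAP gone, your candidate has no enzyme for MTDIA to inhibit, so a flat curve is what the biology predicts. It also has time to show a response if it has one. Six days at a 35-hour doubling time allows about four doublings, and subconfluent cultures will not have their differences erased by crowding. Even a 20% slowing of growth would leave you with little more than half the control count, which tight replicates would readily reveal.

Inactive or exhausted inhibitor could also produce a flat line, but you are refreshing it every 48 hours, and the head and neck cells beside it respond near 50 nM. Your top dose is twenty times that. Authentication and mycoplasma testing remove the usual doubts about the culture, including contaminating organisms that could break down methylthioadenosine themselves.

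The normalization deserves a little more thought. Cells without MTAP cannot clear methylthioadenosine by that route, so 20 µM might already restrain them in every well. If it stopped their growth, there would be nothing left for the drug to inhibit. However, your controls contain that same 20 µM and grow well, which rules out arrest. Some modest slowing could remain, but it would not change the finding that adding MTDIA does nothing further.

The different tissue of origin, absent androgen receptor and CDKN2A deletion would matter if you wanted this pair to prove that MTAP status alone determines sensitivity. Likewise, a line lacking the target cannot explain how other cells tolerate having that target inhibited. Neither is required of a comparator whose job is to keep growing under the treatment that inhibits your sensitive line.

On those results, you could conclude with good confidence that the candidate is a suitable nonresponsive comparator from 1 nM to 1 µM, over six days with 20 µM methylthioadenosine. Its indifference would also argue against general toxicity at those doses. I would run the experiment as planned and describe the line as MTAP-null when you report it.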